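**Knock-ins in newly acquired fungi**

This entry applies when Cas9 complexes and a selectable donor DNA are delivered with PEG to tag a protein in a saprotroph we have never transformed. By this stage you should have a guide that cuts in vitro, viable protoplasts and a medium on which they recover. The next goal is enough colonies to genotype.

1. Make mannitol, sorbitol and sucrose transformation buffers at 200 g/L. Sugar choice can shift yield tens of times, and the best for recovery may nearly fail.
2. Dissolve the mannitol with heat, since it can win despite being barely soluble enough.
3. Deliver a marker plasmid in triplicate using 20%, 40% and 60% PEG4000 made in each buffer, because unsuitable PEG masks a good sugar. Keep everything else fixed.
4. Use the pairing with the most transformants for editing. Mannitol's advantage is thinly documented, in Ilyonectria, so your counts decide.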